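An electrophysiologist naturally assumes that clean recordings from two neurons will reveal whether they are connected. Yet in rat hippocampal slices, pipettes can find far fewer connections than imaging does, possibly because they spill ATP and GTP that quiet synapses beforehand.

A yeast geneticist similarly trusts a tagged protein fragment to trace prion aggregates. Even at native expression, it can erase the size difference between mutant and normal aggregates, possibly by attracting the chaperones that break them up. In each case, a routine tool changes what it observes.

**Worked case**

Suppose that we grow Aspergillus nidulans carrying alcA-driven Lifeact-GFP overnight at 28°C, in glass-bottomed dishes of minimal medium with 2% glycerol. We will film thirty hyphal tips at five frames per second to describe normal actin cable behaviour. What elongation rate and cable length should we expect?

Lifeact touches working cables, as pipette solution may reach synapses and the fragment joins aggregates, and every hypha contains it. The parallels justify suspicion, but the outcome is particular to Lifeact, which stabilizes actin. Expect about 0.1 µm/s and 9 µm, six times too slow and three times too long to be called normal.

Glycerol only derepresses alcA, yet that already makes too much Lifeact. Grow and image the hyphae in 2% threonine plus 0.01% glucose instead. The trace of repressor holds induced expression below the glycerol level, leaving cables visible and their dynamics largely restored. They should then measure 2–5 µm and elongate at roughly 0.4–0.6 µm/s.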